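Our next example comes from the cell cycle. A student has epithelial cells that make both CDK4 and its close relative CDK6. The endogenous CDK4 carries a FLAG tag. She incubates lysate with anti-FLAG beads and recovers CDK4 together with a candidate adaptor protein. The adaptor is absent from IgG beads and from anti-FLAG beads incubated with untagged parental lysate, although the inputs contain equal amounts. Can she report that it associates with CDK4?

Think about when a close relative causes trouble. If you capture with an antibody raised against the bait itself, that antibody may recognize a similar surface on the folded relative, even when it looks selective on a Western. The relative's partners then get credited to your bait. In that setting, you would blot the precipitate for the relative and repeat the pulldown in cells lacking the bait.

But what are her beads holding? They hold FLAG, and only CDK4 carries it. The resemblance between the kinases gives anti-FLAG no reason to capture CDK6. Her untagged cells, which contain both kinases and the adaptor, also show that recovery needs the tag.

So she reads the experiment in the ordinary way. The bait came down, the adaptor came with it, and the negative controls were clean. She can report that the adaptor associates with CDK4 in these lysates, with no need to make a knockout. As with any co-IP, another protein might bridge the two, and whether CDK6 also associates with the adaptor is a separate question.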